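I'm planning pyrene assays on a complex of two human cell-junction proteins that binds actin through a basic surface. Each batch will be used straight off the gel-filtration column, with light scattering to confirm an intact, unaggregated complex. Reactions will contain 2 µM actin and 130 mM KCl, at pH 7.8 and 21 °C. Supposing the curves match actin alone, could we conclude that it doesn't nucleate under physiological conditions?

Most people would first ask whether the complex had aggregated or fallen apart in storage, but your fresh, checked material covers that. I'm more concerned that "physiological" describes only your salt. Conditions in a cell act jointly, and copying an unfavorable one without the favorable ones can hide a real activity.

Salt is likely to weaken binding through that basic surface, and you would be omitting the warmth and lower pH that help actin assemble. Matching curves would show only that you detect no nucleation in this particular mixture, and you could end up dismissing a real nucleator.

Activated talin and vinculin behave this way. They stop nucleating by 75 mM KCl at 20 °C and pH 7.8, but work well in 100 mM at 37 °C and pH 7.0, probably because more nuclei are available to stabilize. Your complex may not recover as they do, so treat this as a suspicion to test.

Run it in 100 mM KCl at 37 °C, with MOPS adjusted to pH 7.0 while warm, and also in 25 mM KCl at pH 7.8 and 20 °C, each against its own actin-only control. Stimulation in low salt alone would show an active preparation and make the warm negative meaningful. If both are negative, examine the preparation and possible autoinhibition before reporting that it cannot nucleate.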